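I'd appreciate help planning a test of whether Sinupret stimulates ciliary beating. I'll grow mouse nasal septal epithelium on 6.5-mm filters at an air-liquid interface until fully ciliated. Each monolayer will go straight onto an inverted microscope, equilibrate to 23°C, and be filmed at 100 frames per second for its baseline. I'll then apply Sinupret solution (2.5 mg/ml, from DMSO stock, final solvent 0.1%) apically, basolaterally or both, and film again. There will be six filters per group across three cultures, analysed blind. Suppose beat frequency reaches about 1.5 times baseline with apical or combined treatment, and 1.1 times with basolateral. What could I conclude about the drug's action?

I'm picturing a ciliated cell that has spent weeks facing air, under a thin film of liquid and mucus. It leaves the incubator, cools to 23°C and has its baseline filmed with that film unchanged. Then apical treatment floods it. Mucus is diluted, the load on the cilia falls, and shear can release ATP, raising calcium and speeding the beat. Plain buffer would do all this too.

Is that enough to matter? Wetting an air-exposed culture can plausibly raise beat frequency by tens of percent, as a rough estimate, which could explain much or all of a 1.5-fold rise. The ATP response may fade within minutes, but the hydration persists. A basolaterally treated cell never experiences this flooding, so the proposed pattern is just what I would expect from liquid alone. Comparing each filter with its own baseline doesn't remove the problem.

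The cell also faces time on the stage and 0.1% DMSO. I doubt either would produce a 50% rise after equilibration, although slight drift could explain the basolateral 1.1.

I could conclude only that applying the solution apically speeds beating, without showing that Sinupret is responsible or that it acts from the apical side. I would add vehicle groups for each route, matched for volume, DMSO, pH, osmolality, temperature and timing. Ideally, I would cover the apical surface with buffer, wait for a stable baseline, then exchange it for drug or vehicle. Only the rise beyond matched vehicle would count as Sinupret's effect.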